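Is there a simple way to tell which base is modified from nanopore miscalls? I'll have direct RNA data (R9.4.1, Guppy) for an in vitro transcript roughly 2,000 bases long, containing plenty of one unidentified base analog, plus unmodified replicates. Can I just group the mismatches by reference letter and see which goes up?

That can give you the wrong letter. U goes up most with pseudouridine, but also with biotinylated cytidine. Work out mismatches / (matches + mismatches) per position and adjust for the same position in your replicates, with subtraction as a reasonable first try. Then sort, and compare the letters in the top hundred against the bottom hundred. The evidence is limited to one synthetic template at high substitution, and 2′-O-methyl groups can give false answers. For an abundant base analog like yours, take the letter enriched at the top as your candidate.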